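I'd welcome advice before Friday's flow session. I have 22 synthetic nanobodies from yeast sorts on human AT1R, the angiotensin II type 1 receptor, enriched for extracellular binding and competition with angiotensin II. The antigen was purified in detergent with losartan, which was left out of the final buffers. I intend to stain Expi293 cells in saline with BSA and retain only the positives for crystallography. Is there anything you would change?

Yes, add antagonists. Clones selected this way can need one to bind the receptor's outer face, so saline alone can make good candidates look useless.

Stain each at 250 nM with no ligand, losartan, candesartan, telmisartan and angiotensin II, alongside receptor-negative cells treated identically. Preload with 10 µM ligand and maintain 5 µM through staining, washing and resuspension. Use losartan itself, since an analog may fail, and include both other antagonists, since the required drug can be one your selection never contained. Retain every clone that stains specifically in any well.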